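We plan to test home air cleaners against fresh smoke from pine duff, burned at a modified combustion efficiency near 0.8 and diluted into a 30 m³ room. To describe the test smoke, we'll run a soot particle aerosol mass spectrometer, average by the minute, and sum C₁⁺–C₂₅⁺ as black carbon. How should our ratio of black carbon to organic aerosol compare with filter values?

Your detector heats particles fiercely before identifying them, and harsh steps can make substances that then get credited to the sample. Chemists meet this when hydrochloric acid, meant only to remove a protecting group, also replaces a sensitive ring's bromine with chlorine.

Your smoldering duff supplies abundant organics, which the laser probably chars. Expect a ratio up to roughly ten times the filter value, though few smoldering conditions have been examined.

Count only C₁⁺–C₄⁺ as black carbon, since larger clusters, led by C₅⁺, can supply about 90% of the signal. Calibrate on those four ions and divide by organic aerosol from the same laser-on periods. That ratio should agree reasonably with thermal-optical filter measurements.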